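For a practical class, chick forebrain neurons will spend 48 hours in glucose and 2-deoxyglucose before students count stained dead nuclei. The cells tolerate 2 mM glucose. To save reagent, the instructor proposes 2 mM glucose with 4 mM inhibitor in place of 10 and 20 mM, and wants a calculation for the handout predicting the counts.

Dead-cell counts plausibly reflect insufficient glucose flux, although this is untested. For glucose G and inhibitor D, with half-saturation constants Km and Ki, competition gives v = Vmax × G/(Km + G + Km × D/Ki). Setting D = 2G leaves v = Vmax/(1 + 2Km/Ki + Km/G).

Because transport Km is millimolar, lowering G cuts flux despite the unchanged proportions. The cheaper mixture may thus kill more neurons, even at glucose tolerated alone. Chick doses are unestablished, so titrate downward from 10/20 mM against glucose-matched mannitol controls, keeping a mixture without extra deaths.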